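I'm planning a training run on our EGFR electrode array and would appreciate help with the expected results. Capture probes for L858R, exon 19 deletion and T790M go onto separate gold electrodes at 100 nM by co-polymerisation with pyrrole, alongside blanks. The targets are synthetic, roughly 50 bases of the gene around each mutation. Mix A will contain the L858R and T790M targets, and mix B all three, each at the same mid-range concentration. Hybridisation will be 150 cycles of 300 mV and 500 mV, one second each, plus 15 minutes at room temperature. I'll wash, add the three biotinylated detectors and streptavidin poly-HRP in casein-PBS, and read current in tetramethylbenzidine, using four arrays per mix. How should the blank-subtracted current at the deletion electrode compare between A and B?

Current at the deletion electrode requires peroxidase to be held there, normally by a target bridging the capture probe and a biotinylated detector. The question is whether anything in mix A could supply that link without the deletion target.

One possibility is capture of the other two targets, which would register because all three detectors are present. However, the deletion lies in exon 19, T790M in exon 20 and L858R in exon 21. These 50-base fragments are unrelated sequences, and neither target in A contains wild-type exon 19. Appreciable capture would require a long complementary stretch, whereas chance matches of a few bases should not survive washing, even at room temperature.

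The surface and pulses could also retain DNA regardless of sequence, because oxidised polypyrrole is positively charged and positive potentials attract oligonucleotides. Detectors and poly-HRP might stick too. Washing, the salt in PBS and casein blocking should keep this small, and blank subtraction removes most of it along with the film's own current. A probe-containing film may differ slightly from a blank, but that offset is shared by A and B. B contains only 1.5 times as much total target, so adsorption would have to rival specific capture to obscure the comparison.

Casein can also carry traces of biotin that occupy streptavidin. Erasing the signal would require most of the conjugate to be blocked, which is unlikely with an assay-grade diluent. Partial loss would affect both mixes alike, and severe loss would be obvious at the other probe electrodes.

The blank-subtracted deletion current should therefore be near zero for A and clearly larger in magnitude for B across the four arrays per mix. As oxidised TMB is being reduced, B will read more negative under the usual sign convention. The L858R and T790M electrodes should be positive for target in both mixes, each at a similar level in A and B.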